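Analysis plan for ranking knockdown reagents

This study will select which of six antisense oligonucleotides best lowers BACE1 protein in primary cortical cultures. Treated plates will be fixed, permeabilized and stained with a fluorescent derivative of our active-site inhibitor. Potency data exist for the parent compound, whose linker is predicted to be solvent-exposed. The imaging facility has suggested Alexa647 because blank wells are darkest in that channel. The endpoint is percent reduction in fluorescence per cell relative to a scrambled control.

Ranking will begin only after the probe is shown to bind in fixed cultures. A dye contributes to a small ligand's binding even from an exposed position, and the wrong one can cost about a hundredfold in potency. With control wells already near background, effective knockdown would be invisible.

We will therefore prepare the Alexa488 conjugate first, accepting more autofluorescence than with Alexa647. This preference is not established across inhibitors, so conjugate and parent will be assayed together, with probe-only blanks. Occupancy will be estimated as c/(c + Kd) for free probe concentration c, treating IC50 as only a rough stand-in for Kd.

Qualification will use the study's own cultures and fixation, since live overexpressing cells can pass an inadequate probe. Staining will start at 100 to 300 nM for 15 minutes at room temperature. Signal must disappear in knockout cultures and after preincubation with 2 µM unlabeled inhibitor.

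Reduction will then be calculated as 100 × [1 − (T − B)/(S − B)], where T, S and B are treated, scrambled and inhibitor-blocked intensities. If S is indistinguishable from B, no ranking will be reported.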